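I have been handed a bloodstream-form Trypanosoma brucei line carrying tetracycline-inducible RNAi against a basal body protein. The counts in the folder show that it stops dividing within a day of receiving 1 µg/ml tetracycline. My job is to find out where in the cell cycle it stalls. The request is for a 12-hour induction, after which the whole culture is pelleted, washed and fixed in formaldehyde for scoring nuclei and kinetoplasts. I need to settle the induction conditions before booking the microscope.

I should induce with the routine 1 µg/ml tetracycline, which already arrests this line.

A short induction followed by a wash does remind me of a recovery experiment. If I needed these cells to grow again, leftover inducer could keep the RNAi running and make a temporary arrest look permanent. I would then use doxycycline, titrated around 300 pg/ml to the lowest fully arresting dose, so that washing could remove enough of it.

But my cells go straight into formaldehyde. Nothing I score depends on the RNAi switching off, and residual tetracycline cannot change a fixed cell. Finding the minimum dose would take days without improving the answer.

I will split one culture, grown with tetracycline-free serum and the selection drugs, into induced and uninduced flasks. At 12 hours I will count both, wash and fix them, and stain their DNA. Then I will score nuclei and kinetoplasts on coded slides and see which configurations accumulate relative to the uninduced control.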